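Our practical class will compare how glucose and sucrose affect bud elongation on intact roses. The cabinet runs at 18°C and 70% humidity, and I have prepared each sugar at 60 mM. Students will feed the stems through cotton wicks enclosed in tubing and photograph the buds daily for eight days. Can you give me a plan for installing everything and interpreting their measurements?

Bud measurements in a feeding experiment reflect both how much sugar travels along the cotton and how the plant responds to it. With solutions of 300 mM or stronger, some can crystallize on the way, even inside tubing, so poor delivery can resemble a poor response. That calls for immersing a cut leaf rachis directly in the solution. At 60 mM, both your sugars are well short of that range, and wicks are appropriate.

Make a 0.5 mm hole through each stem about 5 mm below the chosen node, using the same node position throughout. Draw the cotton through, enclose it, and have students keep its end submerged. Assign plants randomly to glucose, sucrose or 60 mM mannitol, which rose does not metabolize and which controls for wounding and osmotic effects. Add a group given 100 µM benzylaminopurine by wick to show that the buds can respond.

Have students compare each sugar with mannitol. If only the hormone produces growth, limit their conclusion to this sugar dose at your cabinet's light level.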